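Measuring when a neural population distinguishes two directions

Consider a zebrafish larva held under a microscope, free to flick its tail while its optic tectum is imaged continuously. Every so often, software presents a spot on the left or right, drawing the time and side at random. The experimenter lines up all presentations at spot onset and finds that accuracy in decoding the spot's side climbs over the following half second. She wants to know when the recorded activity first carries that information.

Time zero here is set by software, independently of anything the fish's brain is doing. That makes the ordinary aligned analysis appropriate.

Trouble would arise if the experimenter aligned to spontaneous tail flicks and looked backward. She would then keep only those occasions when a neural state ended in movement, and slowly changing activity could produce a long rise in accuracy without forecasting anything. In her actual design, earlier activity cannot influence when or where the spot appears, so information about its side must come from the presentation.

She should proceed as usual. She cuts an epoch around every spot onset, avoiding any smoothing that carries later frames backward. She trains a classifier at each frame and tests it on held-out blocks of trials. She then permutes the side labels many times, records the maximum accuracy across frames for each permutation, and uses the 95th percentile of those maxima as her threshold.

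The first frame after onset to exceed it marks when side becomes detectable. That latency also depends on frame rate, indicator speed and trial count, so she reports these alongside it.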